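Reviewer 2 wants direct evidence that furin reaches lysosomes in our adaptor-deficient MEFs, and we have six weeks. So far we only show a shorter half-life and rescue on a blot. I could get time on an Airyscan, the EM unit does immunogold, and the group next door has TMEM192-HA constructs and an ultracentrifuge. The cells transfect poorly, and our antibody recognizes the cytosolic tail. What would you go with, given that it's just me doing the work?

I'd use the Airyscan to show endogenous furin inside LAMP1-positive compartments after protease inhibition. It needs no transfection and is manageable alone.

1. In week one, validate the antibody for staining, ideally against furin-depleted cells. Start making TMEM192-HA lines by lentiviral transduction now as a backup, assuming the construct is in a suitable vector.
2. In weeks two to four, treat control and deficient MEFs with vehicle or 100 µM leupeptin plus 10 µM each of E64d and pepstatin A, for about 6 and 16 hours. These are preferable to bafilomycin, which over long treatments may hold furin in the Golgi or endosomes, rescuing the band while hiding lysosomal delivery.
3. Stain for furin, LAMP1 and TGN38. Quantify the fraction of furin in LAMP1 compartments, blinded, in about 30 cells per condition across three experiments. Add re-expressed adaptor if you have that line.

The main risk is your epitope. The tail may be clipped off, or sorted into intraluminal vesicles and degraded, so a negative result is inconclusive. Compare saponin with Triton in the pilot, as internal epitopes may need stronger permeabilization.

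If staining is unconvincing by week two, switch to Lyso-IP from both untreated and protease inhibitor-treated cells, since digestion alone can leave too little furin to reveal delivery. It uses anti-HA magnetic beads, so needs no ultracentrifuge. Blot for furin, LAMP1 and Golgi and ER contaminants, with untagged cells as the control. Keep the low-molecular-weight region and take long exposures, as your antibody may detect membrane stubs left by luminal digestion.

I'd skip immunogold unless the reviewer demands it, because optimizing it could take all six weeks.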